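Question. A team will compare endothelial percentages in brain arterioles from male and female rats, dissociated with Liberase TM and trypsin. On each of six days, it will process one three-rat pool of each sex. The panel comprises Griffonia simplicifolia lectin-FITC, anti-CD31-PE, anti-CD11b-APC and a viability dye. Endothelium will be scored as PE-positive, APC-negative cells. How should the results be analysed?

Model answer. Daily variation in digestion might seem to confound the comparison, but both sexes are represented every day.

The panel also includes a marker carried over from another species, and such markers can select unexpected cells, inflating the intended population. This lectin, an endothelial stain in mouse brain, can label smooth muscle and miss endothelium in these rat digests. Evidence across labs is mixed, so a lectin-based count would need verifying against CD31.

However, the lectin can miscount cells only if it defines the gate. This team uses CD31, with myeloid cells excluded in their own channel, which is the appropriate endothelial count for this preparation.

The ordinary analysis therefore applies. Divide CD31-positive, CD11b-negative cells by all live single cells in each pool. Treat pools as replicates, giving six per sex, pair them by day, and report the mean difference with its confidence interval.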